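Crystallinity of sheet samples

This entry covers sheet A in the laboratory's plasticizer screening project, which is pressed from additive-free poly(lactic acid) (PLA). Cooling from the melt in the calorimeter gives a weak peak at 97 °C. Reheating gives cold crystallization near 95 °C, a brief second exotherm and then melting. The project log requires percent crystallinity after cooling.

1. Check the formulation. Polyethylene glycol can make α crystals grow below 100 °C, invalidating the customary α′ assignment. This sheet contains none, so assign α′ as usual.

2. Integrate the cooling signal from the melt, using the liquid heat capacity as baseline, to obtain the crystals' enthalpy per gram at each temperature.

3. Divide by 20.9 + 0.74T − 0.0011T² J/g (T in °C), because that describes fully crystalline α′.

4. Log the highest percentage, since the subsequent apparent decline is attributed to rigid amorphous material.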